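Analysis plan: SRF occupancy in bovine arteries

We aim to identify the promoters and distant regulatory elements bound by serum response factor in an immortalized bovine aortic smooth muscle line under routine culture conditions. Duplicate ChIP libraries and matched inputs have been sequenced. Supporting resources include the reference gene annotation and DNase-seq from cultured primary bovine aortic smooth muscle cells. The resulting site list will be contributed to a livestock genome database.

After calling peaks at a 1% false discovery rate and removing artifacts, we will submit only those whose most enriched 250 bp directly intersects a DNase-sensitive region in the closely related primary cells. Significance alone is insufficient for a factor that favors open DNA, since a quarter or more of calls may be inaccessible. Such calls are predominantly distal and usually cannot be confirmed, so they would enter the database as spurious enhancers. Because supporting evidence is limited, we will compare randomly chosen included and excluded sites by ChIP-qPCR and revisit the rule if excluded sites frequently validate.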